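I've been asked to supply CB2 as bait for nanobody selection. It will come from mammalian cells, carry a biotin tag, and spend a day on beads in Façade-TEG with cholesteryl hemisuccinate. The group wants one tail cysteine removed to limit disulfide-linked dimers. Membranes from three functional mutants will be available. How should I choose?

The handiest material holds the receptor in surroundings that it will have left before its job begins. Surroundings can conceal one weakness and exaggerate another, so a league table needn't survive the move. If I choose by melting those membranes, I could end up selecting nanobodies against unfolded bait.

For CB2, losing the tail's palmitoylation site goes unnoticed in membranes and is very costly in detergent, whereas a neighbouring substitution that melts early in membranes purifies nearly as stable as wild type.

I'll therefore purify all three and wild type into the selection buffer, with equal ligand and cholesteryl hemisuccinate, and compare the fraction of G protein activation surviving over time near 41 °C. I'll also send unreduced, unalkylated digests for tandem mass spectrometry, looking for 238.23 Da added to cysteine. The bait will be the mutant that keeps this site and lasts longest in detergent.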